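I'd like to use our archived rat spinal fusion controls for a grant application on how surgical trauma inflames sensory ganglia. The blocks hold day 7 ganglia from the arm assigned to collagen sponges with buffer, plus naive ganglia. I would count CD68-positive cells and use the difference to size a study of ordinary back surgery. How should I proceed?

Get surgery-only tissue before sizing that study. A buffer-soaked collagen sponge can itself draw extra macrophages into rat ganglia, possibly to resorb the material. Your archived difference could therefore overstate the surgical effect and leave the new study underpowered. ATF-3 cannot vouch for the blocks, since its early rise is similar with or without a sponge.

Give about five rats the same exposure without an implant, and count day 7 CD68-positive cells per area, blind, alongside fresh naive controls. Present the archive as surgery plus implant, and base your sample size on the new animals.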